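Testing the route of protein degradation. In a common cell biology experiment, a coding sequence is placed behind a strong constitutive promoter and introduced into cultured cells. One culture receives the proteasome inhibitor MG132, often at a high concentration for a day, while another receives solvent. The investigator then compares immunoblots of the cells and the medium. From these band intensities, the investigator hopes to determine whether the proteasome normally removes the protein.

Each cellular band arises from a balance, approximately P = t × m / (d + s), where m is mRNA abundance and t, d and s are rate constants for translation, degradation and secretion. MG132 is meant to reduce d, but severe treatment can also reduce m, even under a constitutive promoter. Protein may consequently fall severalfold inside and outside the cells. Since the generality of this effect is unknown, measure the transcript by RT-qPCR in every blotted condition, excluding construct DNA and verifying reference stability. When both RNA and protein decrease, withhold judgment and measure turnover with a brief chase.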